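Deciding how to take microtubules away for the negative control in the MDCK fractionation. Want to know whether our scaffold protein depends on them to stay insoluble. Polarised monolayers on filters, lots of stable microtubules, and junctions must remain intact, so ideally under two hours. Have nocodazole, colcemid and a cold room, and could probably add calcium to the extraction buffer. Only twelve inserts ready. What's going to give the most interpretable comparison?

I'd combine cold and nocodazole, since cold removes many microtubules that resist the drug, and the drug blocks regrowth. Put 33 µM nocodazole in cold HEPES-buffered medium in both chambers, hold on ice for 30 minutes, then give 60 minutes at 37°C in drug. Extract everything in the same warm microtubule-stabilising buffer, keeping nocodazole in the treated samples' washes.

Colcemid adds little. I'd skip calcium because it can activate calpain and alter actin and junctions, making any loss of scaffold ambiguous.

Split the inserts into three groups of four: warm DMSO, cold then rewarmed DMSO, and cold then rewarmed nocodazole. The last two are your main comparison, while the first reveals any lasting effect of chilling. Fractionate three per group, and cut up the fourth to stain for total tubulin, acetylated tubulin, ZO-1 and your scaffold, extracting one piece before fixation. Measure TEER before and after at the same temperature, and keep calcium in washes until extraction to protect the junctions.

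Run the imaging inserts first. If many microtubules survive, extend the cold step to 60 minutes and rewarm for 45 before committing the rest.

Blot both fractions as equal cell equivalents. A scaffold shift into the soluble fraction with intact junctions supports dependence, but no shift is only informative if acetylated tubulin has largely left the pellet. Even then, recruitment to another insoluble structure, such as junctions or the nuclear envelope, can mask a loss from microtubules, so check in the extracted pieces whether the scaffold has moved.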